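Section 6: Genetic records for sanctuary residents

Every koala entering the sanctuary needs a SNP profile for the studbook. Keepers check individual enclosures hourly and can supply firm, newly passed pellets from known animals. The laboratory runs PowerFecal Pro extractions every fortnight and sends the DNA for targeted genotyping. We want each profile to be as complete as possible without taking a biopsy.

A profile made by quickly freezing a pellet and shaving it on extraction day may lack well over half its loci, however fresh the pellet was. Washing first can bring completeness close to that of tissue.

1. Issue wide tubes containing 800 µL of CD1, so that the pellet can move through the lysis buffer.
2. At the enclosure, add one pellet, cap and shake, keeping it whole. This is the critical step, because host cells coat the outside and unshaken buffer achieves little.
3. Lift out the pellet and retain the wash. This probably leaves most inhibitors behind.
4. Keep the wash cold, freeze it at −20°C as soon as possible and use it within a month, since other storage is unproven.
5. Start the kit with the liquid. Heat at 65°C for one hour and vortex at maximum speed for seven minutes to lyse the cells. Finish the extraction, elute in 100 µL and concentrate to 50 µL.
6. Score the fraction of loci uncalled, since DNA yield includes bacteria and leaves. Validation remains limited, so confirm calls against a second pellet.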